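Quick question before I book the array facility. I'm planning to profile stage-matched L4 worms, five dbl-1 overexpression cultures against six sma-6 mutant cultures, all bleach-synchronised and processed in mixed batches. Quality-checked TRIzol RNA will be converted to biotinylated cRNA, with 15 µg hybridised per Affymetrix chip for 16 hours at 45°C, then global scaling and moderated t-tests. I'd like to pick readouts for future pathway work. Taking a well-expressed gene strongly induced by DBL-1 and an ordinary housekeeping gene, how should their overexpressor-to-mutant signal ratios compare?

I'll first check whether the chip could saturate. Roughly, 15 µg of cRNA represents 30 pmol of transcripts, or about 100 nM in a few hundred microlitres. A well-expressed message at one part in ten thousand is then around 10 pM, rising to 100 pM with tenfold induction. Probes generally flatten at hundreds of picomolar and above, so I expect some compression, but only exceptionally abundant messages should lose most of their contrast. Sixteen hours may not bring every probe to equilibrium, but that shortfall applies to both strains.

Could labelling or scaling invent a difference? Each gene uses the same probes in both strains, so sequence-dependent efficiencies cancel, and mixed batches keep processing from tracking genotype. Global scaling assumes that most of the signal is unchanged. Even a few hundred responsive genes among roughly twenty thousand should shift it by tens of percent at most, well short of reversing a severalfold induction.

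I therefore expect the induced gene to have an overexpressor-to-mutant ratio clearly above one, probably severalfold and somewhat below its true fold change, while the housekeeping gene sits near one. I'd book the facility and choose readouts with large, consistent ratios and signals comfortably between background and saturation.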